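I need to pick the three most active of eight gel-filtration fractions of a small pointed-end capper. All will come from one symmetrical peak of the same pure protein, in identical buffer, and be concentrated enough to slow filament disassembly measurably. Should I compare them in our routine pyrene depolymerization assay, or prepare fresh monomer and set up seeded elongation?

The routine assay reports on only one direction of a reversible reaction, and an inhibitor may be far better at opposing the other. Certain cappers stop pointed-end growth with over a hundred times less protein than they need against shrinkage, so depolymerization can put different proteins in the wrong order.

Mine may well have such a gap. But every tube holds the same molecule, so any gap is common to all eight. The fractions differ in how much active capper they contain, and the richest will lead in either assay. Elongation would give me the same three tubes for more work.

I'll use depolymerization. I'll add equal volumes of each fraction to barbed-end-capped filaments, choosing a volume that gives partial inhibition, dilute below 0.6 µM actin, and keep the three with the slowest fitted decay.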